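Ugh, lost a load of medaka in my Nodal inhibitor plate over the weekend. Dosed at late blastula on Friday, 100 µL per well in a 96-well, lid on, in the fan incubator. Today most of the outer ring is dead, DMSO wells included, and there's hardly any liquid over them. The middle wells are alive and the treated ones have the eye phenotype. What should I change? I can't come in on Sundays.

Your outer wells dried out. Dead DMSO controls with hardly any liquid over them point to evaporation, and 100 µL under a loose lid won't reliably last a weekend in moving air. The middle wells show that your dose and timing work, so keep both.

Next time, fill the outer 36 wells with sterile water and put embryos only in the inner 60, in 200 to 250 µL each at the same drug and DMSO concentrations. Put the lidded plate in a closed plastic food box lined with wet paper towels, raised on a spare lid, and keep it away from the fan. Warm the box and water beforehand so the embryos aren't chilled. Set up like that, it should comfortably go from Friday to Monday with no visit.

If you need all 96 wells, use the humid box plus a sealing film sold for reducing evaporation while allowing gas exchange, as the porous fabric ones still lose plenty of water. If you don't need to follow individuals, a 24-well plate with about five embryos in 1 mL per well is more forgiving. An incubator without a fan also helps, if you have one.

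You can check the setup before risking more eggs by weighing a plate of water, leaving it boxed in the incubator overnight and weighing it again. Aim for less than about 2% of the water lost per day. If it's more, check that the box closes properly and the towels are still wet. Should it keep drying, dose on Monday or Tuesday and score by Friday until you've sorted it out.

Go ahead and photograph the survivors, but check their liquid levels before counting them. Any well that lost much volume also concentrated its drug and salts, so exclude the whole outer ring and any visibly low wells in the next one, and repeat the plate if you need dose-response numbers.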